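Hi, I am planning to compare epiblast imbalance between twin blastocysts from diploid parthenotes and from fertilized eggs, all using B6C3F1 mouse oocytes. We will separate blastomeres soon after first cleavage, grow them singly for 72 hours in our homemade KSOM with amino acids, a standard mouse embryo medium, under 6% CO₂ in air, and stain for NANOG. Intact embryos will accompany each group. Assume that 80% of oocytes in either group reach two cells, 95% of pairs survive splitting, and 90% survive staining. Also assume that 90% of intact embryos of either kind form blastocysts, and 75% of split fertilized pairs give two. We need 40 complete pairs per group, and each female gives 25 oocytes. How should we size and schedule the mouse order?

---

Forty complete pairs means forty cases in which both halves become blastocysts and survive staining. For fertilized eggs, each female gives 25 × 0.8 × 0.95 × 0.75 × 0.9, or about 12.8 pairs. Four females should give about 51, which is a reasonable margin.

It is tempting to double that and order eight. Cleavage, splitting and staining losses are stated for both groups, so those carry over. The 75%, however, belongs only to fertilized pairs. To borrow it, I would have to assume that equal success as intact embryos means equal success as halves.

Does it? An intact embryo can cavitate with cells to spare, so 90% in both groups could hide quite different reserves. A half must cavitate on roughly the same schedule with half the cells, and without companions. From general knowledge, parthenotes tend to have fewer cells and more cell death, and atmospheric oxygen stresses mouse embryos. The homemade medium is evidently adequate for intact embryos and fertilized halves, but neither tests a parthenote half. The intact controls could look perfect while that group falls short.

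Needing both twins magnifies any weakness. If halves behaved independently, 75% of pairs would correspond to about 87% per half. At 60% per half, only 36% of pairs would succeed, and at 40%, only 16%. Each female supplies 17.1 pairs before that factor, so I would need about seven or fifteen females instead of four. Those are illustrations, and parthenotes may do well, but the order depends heavily on a rate nobody has supplied.

I would therefore order in two stages. First I would get five females, two per group for splitting and one to supply intact controls, and run both groups together under the final conditions. About 38 split parthenote pairs would estimate their success to within roughly fifteen percentage points, and completed pairs would count towards the forty. Only then would I place the main order, dividing each group's shortfall by its observed yield per female, rounding up generously, and keeping both groups in every session.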